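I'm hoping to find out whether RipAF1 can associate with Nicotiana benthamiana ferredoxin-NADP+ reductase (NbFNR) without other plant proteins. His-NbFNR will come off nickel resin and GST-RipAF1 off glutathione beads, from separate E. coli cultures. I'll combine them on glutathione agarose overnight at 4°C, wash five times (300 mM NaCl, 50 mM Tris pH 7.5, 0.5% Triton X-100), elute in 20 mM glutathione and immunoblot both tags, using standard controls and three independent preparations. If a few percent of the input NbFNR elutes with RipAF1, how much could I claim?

Because both proteins are made in E. coli and purified separately, no other plant protein is available to bridge them. The question is therefore whether the retained NbFNR reflects binding to RipAF1 itself.

The first alternative is that NbFNR sticks to GST or agarose during the overnight incubation. To explain the result, this background would have to approach a few percent of input. Five washes with 300 mM NaCl and 0.5% Triton X-100 should leave far less of a soluble reductase behind, and glutathione elution favours material held through GST over material adsorbed to the matrix. Standard controls for this assay also include GST alone on beads, which measures exactly this background. With comparable bait loading and a blank or much weaker control lane, the explanation fails.

A second possibility is bridging by a bacterial contaminant, such as a chaperone accompanying the bait. It would need to be reasonably abundant and hold both partners through the same washes. That is unlikely with soluble, reasonably clean preparations, and it would not introduce a requirement for another plant protein in any case.

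The modest recovery is no reason for doubt. Washing removes free partner and lets complexes dissociate, and only some of each recombinant protein may be competent to bind, so a few percent is an ordinary positive pull-down. It does not measure affinity or stoichiometry.

Given that recovery in all three preparations, clearly above the GST control, the supportable claim is that RipAF1 associates with NbFNR in vitro without other plant proteins, most likely by direct binding. Whether they meet in plant cells, and whether binding changes reductase activity, are separate questions.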